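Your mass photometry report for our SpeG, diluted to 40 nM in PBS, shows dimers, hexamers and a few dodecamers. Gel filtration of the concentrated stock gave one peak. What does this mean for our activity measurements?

Your SpeG probably dissociates on dilution, so the enzyme in your assay may not be the dodecamer that the stock presumably contains. The two results are compatible, because gel filtration usually runs at micromolar concentrations. Polyamines bind between SpeG subunits and can favour assembly, however, so PBS alone may not represent your reaction. Diluting without polyamine can also greatly understate activity and exaggerate cooperativity, though this may vary between SpeGs and the link to assembly is unproven.

I'd check three things, in this order:

1. Compare your usual titration with one where polyamine is present through every enzyme dilution (0.4 mM in a 40× working stock, counting the 10 µM carryover). Preincubate at each test concentration and start with acetyl-CoA, keeping everything else identical. Try ten minutes, extending it until rates stop changing and any lag disappears. If activity rises, make this your routine.
2. Repeat the mass photometry at 40 nM in detergent-free assay buffer, with and without about 1 mM spermidine or spermine throughout dilution. A shift towards dodecamers would show that substrate drives assembly.
3. Measure initial rates across a roughly twentyfold range of enzyme concentrations, at both low and saturating polyamine. Preincubated enzyme may need to be 1 nM or less to stay near 10% conversion. If rate divided by enzyme concentration is constant, carry on within that range. A fall at low concentrations suggests dissociation or loss to plastic, and low-binding tubes with 0.01% Tween 20 should reduce the latter.

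If specific activity still depends on concentration, work where it plateaus and shorten the reaction. Keep the time between dilution and assay fixed, and report the enzyme concentration and order of addition with your kinetic constants, treating kcat and any Hill coefficient as apparent values.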